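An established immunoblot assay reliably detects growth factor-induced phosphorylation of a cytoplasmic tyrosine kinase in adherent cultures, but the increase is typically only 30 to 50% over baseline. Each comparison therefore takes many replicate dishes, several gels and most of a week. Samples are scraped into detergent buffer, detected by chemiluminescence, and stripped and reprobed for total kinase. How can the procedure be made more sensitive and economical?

The biggest saving will probably come from moving to a 96-well sandwich immunoassay, such as HTRF, AlphaLISA or ELISA, with phosphorylated and total kinase measured from the same lysate. A 30 to 50% increase is close to the combined noise of scraping, transfer, chemiluminescence and stripping. Plate assays remove those steps and finish in a day, and halving the standard deviation cuts the replicates needed roughly fourfold. Confirm specificity once against the blot, since antibodies to activation sites often recognize related kinases.

To enlarge the response itself, lower the baseline. Use cultures at a consistent 70 to 80% confluence, and compare four hours with overnight starvation in 0 to 0.5% serum. Add growth factor as a small, warm 10x spike, treating vehicle controls identically, because a medium change can itself trigger signaling. Test 2, 5, 10 and 20 minutes at a saturating dose, often 50 to 100 ng/mL. Stop by aspirating and immediately adding cold lysis buffer containing 1 mM activated orthovanadate.

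If no suitable kit exists, or the cost is too high, switch to two-color fluorescent blotting. Phospho and total antibodies from different host species can be read together, which eliminates uneven losses from stripping and saves a day. Grow cells in 12-well plates, lyse directly in 80 to 100 µL of hot SDS sample buffer, and keep each comparison on one gel. Run a twofold dilution series first, because saturated bands compress differences and loading less may reveal a larger response.

One pilot with vehicle, growth factor, a kinase inhibitor and pervanadate will show the available range. A baseline that falls sharply with inhibitor reflects real resting activity, whereas one that persists suggests antibody background or phosphorylation by another kinase. If resting activity stays high despite starvation, as is common for Src and FAK in adherent cells, the modest increase is probably biological. In that case, use a downstream substrate site for routine comparisons, still across three independent experiments.

For a Src family kinase, whole lysates can also dilute activation confined to the plasma membrane. If the steps above fall short, label intact cells after stimulation with 0.5 mg/mL sulfo-NHS-biotin for 30 minutes at 4°C and quench with glycine. Lyse in 1% Triton X-100 with phosphatase inhibitors and no SDS, so the kinase stays bound to surface proteins, then compare its phosphorylated form in a streptavidin pull-down and the input. This may not help with your cells or stimulus, so adopt it only if a pilot separates growth factor from vehicle more clearly than whole lysate does.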